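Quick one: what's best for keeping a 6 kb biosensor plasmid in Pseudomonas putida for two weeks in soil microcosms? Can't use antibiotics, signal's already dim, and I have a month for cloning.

I would keep your current replicon and add a toxin-antitoxin stability module, with the RK2 parCBA/parDE region as my first choice. It is roughly 3 kb, works in Pseudomonas, and combines multimer resolution with inhibition of cells that lose the plasmid. It needs no antibiotic, should preserve the copy number your dim signal depends on, and takes one cloning step. If size matters, parDE alone is under 1 kb, though protection may be less complete.

Keep the native promoters and insert the region away from the sensor, separated by a terminator. Allow two weeks for building and sequencing, then one for comparing it with the original plasmid over about 50 unselected generations, checking both retention and induced signal. Use the last week for a short soil pilot, since broth is a poor guide to starving cells.

The best alternative is mini-Tn7 integration downstream of glmS. It is very stable and quick in P. putida, and is preferable if plasmid burden or transfer to soil bacteria is the main concern. However, dropping to one copy will probably cost signal, so I would build it in parallel as a backup. Complementing a chromosomal pyrF deletion from the plasmid also provides antibiotic-free selection, but I would choose that on your schedule only if you already have the strain.

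In the microcosms, sample on days 0, 3, 7 and 14. Recover cells on agar that selects for your host only, then patch about 100 colonies onto the plasmid's antibiotic, which never needs to touch the soil. Normalise signal to viable sensor cells so that you can distinguish plasmid loss from cell death or weak expression.

Put the unmodified strain into soil now, alongside an uninoculated control. Cells may divide only a few times in unamended soil, so detection could be a bigger problem than retention. If the reporter is fluorescent and soil background swamps it, extract the cells and read them by flow cytometry.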